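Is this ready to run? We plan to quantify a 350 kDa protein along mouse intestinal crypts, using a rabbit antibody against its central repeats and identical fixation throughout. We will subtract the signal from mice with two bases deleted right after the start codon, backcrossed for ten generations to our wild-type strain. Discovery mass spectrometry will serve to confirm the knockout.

Best answer: Most people would ask about strain background, but ten backcrosses deal with that.

I would question the assumption that a tiny change abolishes everything. Altered molecules often retain some function, which then gets attributed to something else. The targeting factor TRC40, with its binding groove supposedly ruined by mutation, still holds certain membrane proteins, so real clients can be dismissed as sticking elsewhere.

Your mechanism would differ, but you could likewise dismiss real staining as nonspecific. Subtracting it would lower every measurement and could erase the weakly expressing end of the crypt.

So it isn't ready. A frameshift this early can leave up to roughly 10% of the protein, probably from a downstream in-frame ATG, even one behind many out-of-frame ATGs. That figure comes from a single protein, but discovery mass spectrometry can miss such a remainder entirely. Obtain an independent deletion with no transcript, stain all three genotypes together, and include overexposed images of the brightest crypt cells. Until you can, subtract only a no-primary control and report faint mutant staining as possible residual protein.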